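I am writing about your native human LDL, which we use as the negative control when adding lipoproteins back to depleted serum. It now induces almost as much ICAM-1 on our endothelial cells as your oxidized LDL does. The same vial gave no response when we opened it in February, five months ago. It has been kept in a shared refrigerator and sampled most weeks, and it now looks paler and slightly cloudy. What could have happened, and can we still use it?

Your LDL has most likely oxidized and aggregated, so please stop using it as a negative control. Native LDL generally keeps for only weeks after opening. The fading suggests carotenoid loss, and the cloudiness fits aggregation.

Microbial contamination from repeated sampling is the other possibility, since endotoxin also induces ICAM-1. To distinguish them, run TBARS and endotoxin assays against a fresh vial. Filtering will fix neither problem.

Test fresh LDL alongside depleted serum alone and oxidized LDL. If fresh LDL also induces ICAM-1, check it and your diluent for endotoxin. Review experiments since your last clean control, too.

Store the replacement in sterile, single-use aliquots at 2 to 8 °C, in the dark and ideally under argon. Don't freeze it, and remove any EDTA only just before use.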